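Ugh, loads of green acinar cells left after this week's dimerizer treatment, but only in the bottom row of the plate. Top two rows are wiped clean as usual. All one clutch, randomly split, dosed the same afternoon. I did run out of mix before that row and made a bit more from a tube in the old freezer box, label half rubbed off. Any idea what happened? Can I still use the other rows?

The second batch of mix is almost certainly the culprit. The old dimerizer may have degraded or come out of solution, or the tube may have held a weaker dilution or another compound altogether. A dilution slip while making a small volume is the other possibility.

Yes, you can use the top two rows. They got the original mix and ablated as usual. Exclude the whole bottom row, including any fish that look well cleared, and note why. Don't use them as controls, since they may have had a partial dose.

If you need those fish and their age isn't critical, re-dose with trusted stock at your usual concentration and duration, and analyse them separately. Clearing would also confirm that the mix was at fault. To find out whether it was the tube or the dilution, treat about five spare larvae each with good stock, carefully diluted old stock and vehicle. If only the good stock works, blame the tube. I'd only bother if other experiments relied on it, and would otherwise take it out of circulation.

Next time, make one mix for the whole plate with 10 to 20% extra, and keep the stock in dated, single-use aliquots at minus 20°C. If that was the last of your good stock, order more now.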